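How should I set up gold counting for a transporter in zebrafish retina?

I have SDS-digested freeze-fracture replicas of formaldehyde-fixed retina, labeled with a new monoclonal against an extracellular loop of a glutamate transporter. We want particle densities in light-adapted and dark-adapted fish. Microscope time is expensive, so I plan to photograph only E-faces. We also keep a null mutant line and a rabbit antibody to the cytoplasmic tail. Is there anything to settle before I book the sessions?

Best answer: Find out which face carries your label first. Extracellular epitopes normally label the exoplasmic face (E-face), but an immunogen only gives you a prediction. The Kv4.2 antibody K57/1 was raised against an extracellular loop, yet specifically labels the protoplasmic face (P-face) in aldehyde-fixed rodent brain. If yours behaved that way, your photographs would miss essentially all the signal. That exception is qualitative and concerns one antibody, so yours may well behave as predicted.

Look for images of your clone in similarly fixed retina, then run a pilot:

1. Inspect both faces of wild-type and identically processed null replicas, identifying the cells with an independent marker.
2. Label parallel replicas with the tail antibody, and compare face and distribution.
3. Cross-check in permeabilized sections, scoring gold on both sides of cleanly cut membranes or using peroxidase to show the labeled compartment.

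Accept P-face labeling if it vanishes in the null and matches the tail antibody. Then calculate densities per unit area of whichever face proved to be specifically labeled.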